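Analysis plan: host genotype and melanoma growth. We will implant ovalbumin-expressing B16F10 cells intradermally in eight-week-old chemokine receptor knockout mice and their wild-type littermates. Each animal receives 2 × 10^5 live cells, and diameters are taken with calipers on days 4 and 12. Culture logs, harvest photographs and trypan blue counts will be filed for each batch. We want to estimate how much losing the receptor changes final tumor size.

Batch eligibility will be settled before implantation. Crowded B16F10 cells turn dark and dendritic and form tumors poorly while still excluding dye, so viability alone could admit a batch that obscures the genotype effect.

1. Cultures must remain under 80% confluence through all three to five passages.
2. Pellets should be gray to white, with viability of at least 95%. A culture that has blackened will be replaced from frozen stock.
3. Because the color evidence comes from one laboratory and sublines differ, we will first compare our pellets with a sparse culture of this subline and relate shade to pilot tumor sizes. That will fix the shade at which we reject a batch.

Both genotypes will receive every accepted batch, and we will fit day 12 diameter = intercept + genotype + batch + error.

Over 90% of wild-type mice should have tumors exceeding 2 mm on day 4. A shortfall triggers a review of color, density, counts, viability and injection depth. Small tumors stay in the analysis, since genotype could itself affect establishment.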